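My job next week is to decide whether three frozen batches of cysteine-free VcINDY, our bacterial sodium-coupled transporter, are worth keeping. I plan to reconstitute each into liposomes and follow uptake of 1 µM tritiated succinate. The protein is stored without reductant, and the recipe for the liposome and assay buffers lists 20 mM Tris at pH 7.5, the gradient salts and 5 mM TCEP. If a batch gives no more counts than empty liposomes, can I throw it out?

A quick run would condemn all three batches, however good they were. At 5 mM, the reductant TCEP abolishes succinate uptake by cysteine-free VcINDY in liposomes, probably by binding at or near the substrate site.

This protein has no cysteines to keep reduced, so I will strike TCEP from both the liposome and assay buffers. I will measure their final pH, give every batch the same sodium gradient, and compare initial rates after subtracting the counts from empty liposomes. If I ever need a reductant, I will use 0.5 mM TCEP or 0.5 to 5 mM β-mercaptoethanol. Either can raise uptake, so every sample must get the same dose.

My benchmate asks, "Can you really count on dropping it? What if the counts are still flat?"

For this construct in this assay, I can, because omission and both alternatives fully preserve uptake. Flat counts with no TCEP anywhere would send me to the gradient, the reconstitution and then the protein itself. I will run without TCEP and discard a batch only if it fails beside a fresh preparation that works.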